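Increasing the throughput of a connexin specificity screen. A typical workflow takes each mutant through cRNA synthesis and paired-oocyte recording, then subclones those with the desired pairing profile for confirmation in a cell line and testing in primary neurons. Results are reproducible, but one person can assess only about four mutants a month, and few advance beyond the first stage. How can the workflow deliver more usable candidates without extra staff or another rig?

Move the primary screen into mammalian cells. Oocytes are the bottleneck, and may be rejecting mutants that would work in neurons, because a connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells.

- Clone once into a mammalian vector with a fluorescent reporter, and transfect connexin-deficient cells in 96-well plates.
- Measure calcein transfer by imaging or flow, which should handle dozens of mutants a month. For poorly dye-permeable connexins, score plaques between differently tagged cells.
- Test self, partner and native neuronal connexin pairings together, with wild-type and empty-vector controls.
- Take hits straight to neurons, saving dual patch in connexin-deficient cells for finalists, since dye can miss weak coupling. Keep oocytes for gating and rectification.

Pilot it with known mutants and a dozen oocyte rejects, which both checks the assay and may recover usable candidates. Start with those rejected only for self-coupling, though how many will pass is uncertain.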